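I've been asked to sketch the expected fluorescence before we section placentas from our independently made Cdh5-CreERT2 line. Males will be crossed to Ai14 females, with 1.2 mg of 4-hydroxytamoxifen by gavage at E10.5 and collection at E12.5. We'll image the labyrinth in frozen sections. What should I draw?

My impulse is to draw red vessels, but that trusts one gene to pick out one lineage in an organ with cell types found nowhere else. Cells left out of a marker's validation may well share it. I remember that smooth muscle actin, a sign of activated fibroblasts in mammalian hearts, turns up in apparently different cells when zebrafish heart regeneration is blocked.

My extra population would be trophoblast. If it glows, I'll mistake maternal channels for fetal vessels and overcount.

I couldn't deduce the layers, but the established driver gives a starting pattern. From maternal blood inward, it shows red sinusoidal giant cells, red syncytiotrophoblast I, dark layer II, then red endothelium, with about 70% of blood progenitors red too. Trophoblast probably expresses Cdh5.

I'll draw that and mark it provisional, since our line could differ. To settle it, I'll stain MCT1 for layer I and MCT4 for layer II, put Endomucin on adjacent sections, and look by confocal for red on MCT4's maternal side.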